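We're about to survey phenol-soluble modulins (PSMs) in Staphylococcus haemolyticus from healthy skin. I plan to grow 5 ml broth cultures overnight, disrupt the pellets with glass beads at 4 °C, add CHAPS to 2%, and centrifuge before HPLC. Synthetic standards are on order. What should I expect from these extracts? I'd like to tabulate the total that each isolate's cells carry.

Between breaking the cells and measuring them, you divide the sample and keep one part. Molecules that attach to the other part are missed, even when disruption is complete. People extracting rhamnolipids, another kind of surface-active molecule, face this when a layer forms between water and solvent: their yield drops, probably because its proteins retain product.

Your broken-cell pellet could do something comparable, so I suspect that you'll read low, and could mistake poor recovery for a PSM-poor isolate. In one Staphylococcus aureus strain, lysostaphin followed by CHAPS gives less PSM than CHAPS on intact cells, possibly through adsorption to freed proteins or lipids. Whether beads and your species behave that way is unknown.

I'd extract intact cells, report the surface pool, and withhold the word "total" from any cleared lysate. To settle the matter, divide one pellet, mill half, and vortex both halves in 2% CHAPS for 10 minutes. Run each with and without a known peptide spike, added before a 5-minute spin at 20,000g. Recovery is the spiked result minus the unspiked result, divided by the amount added. If milling causes loss, recovery should be lower in that half, and re-extracting its debris with 6 M guanidine hydrochloride may show where the peptide went.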